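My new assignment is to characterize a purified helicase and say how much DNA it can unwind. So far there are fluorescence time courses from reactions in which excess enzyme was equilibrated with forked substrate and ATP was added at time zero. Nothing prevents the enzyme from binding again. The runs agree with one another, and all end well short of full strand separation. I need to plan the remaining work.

It is tempting to write down that endpoint as the enzyme's capacity, but it may belong partly to the protocol. A helicase that sees ATP first can unwind about twice as much of the same substrate. That knowledge comes from one enzyme, with no settled explanation, so I need to try it on mine.

My priority is therefore a paired experiment: enzyme plus DNA started with ATP, and enzyme plus ATP and magnesium started with DNA. Waiting times and final concentrations must match. I'll use five minutes at 37 °C with 2 mM ATP, 10 mM magnesium, 100 nM enzyme and 2 nM fork.

Next I'll explore other waits and ATP concentrations, remembering that more ATP can inhibit. Multiplying basal kcat by the enzyme concentration in the syringe and by the wait tells me how much fuel is gone before mixing.

For analysis I'll use F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], keeping the second phase only if justified, and set A1 + A2 and the rates side by side. Rates from DNA-started reactions will include binding.

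After that come the materials. I'll test each size-exclusion fraction, monomer included, and use light scattering to see whether ATP splits oligomers. A gain in monomers would mean that splitting isn't the whole story. I'll also vary the 3′ and 5′ tails, since both can strongly affect yield.

To learn what one binding event achieves, I still need preloaded enzyme, started with ATP and an excess of single-stranded trap. A steep drop would point to repeated binding. Any strand I add to stop reannealing might act as a trap as well.

I'll believe a gain only if an ATPase-dead mutant lacks it. Should the orders agree, I'll pursue reannealing, inactivation and ATP exhaustion. Either way, my report will state each yield alongside its order of addition, substrate and turnover regime.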